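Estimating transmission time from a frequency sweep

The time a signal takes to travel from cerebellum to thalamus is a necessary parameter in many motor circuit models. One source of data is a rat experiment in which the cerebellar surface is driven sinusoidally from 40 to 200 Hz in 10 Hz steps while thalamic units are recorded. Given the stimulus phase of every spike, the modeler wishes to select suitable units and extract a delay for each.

Delay follows from how preferred phase changes with frequency, but a unit may have two preferred phases. At the most effective frequencies, cerebellar drive often produces peaks about 180° apart. Their vectors nearly cancel, so conventional screening discards well-locked units, and the circular mean jumps by half a cycle as the dominant peak changes. A line through those means gives a false delay.

Begin by evaluating m1 = mean(exp(iθ)) and m2 = mean(exp(2iθ)) over the N spike phases at each step. Retain steps where the larger magnitude exceeds the conservative threshold 4.2/√N. Where |m1| is larger, the peak lies at arg(m1). Where |m2| is larger, the peaks lie near arg(m2)/2 and arg(m2)/2 + π. Confirm these positions on the histograms.

Next, follow each peak continuously through the sweep, unwrap its phase, and fit radians against hertz. The slope divided by 2π is the delay in seconds. Expect roughly 5 ms in the rat. A value near zero suggests stimulus artifact and calls for inspection of spike waveforms across the cycle.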